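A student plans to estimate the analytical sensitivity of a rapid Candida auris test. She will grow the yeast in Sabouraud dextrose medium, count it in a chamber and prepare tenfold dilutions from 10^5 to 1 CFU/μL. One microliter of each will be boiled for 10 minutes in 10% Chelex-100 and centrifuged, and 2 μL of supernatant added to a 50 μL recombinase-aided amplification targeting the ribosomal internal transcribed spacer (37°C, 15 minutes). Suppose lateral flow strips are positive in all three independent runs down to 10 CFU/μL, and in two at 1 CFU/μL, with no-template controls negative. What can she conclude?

At the lowest dilution, one microliter contains one cell only on average. By Poisson sampling, about 37% of aliquots contain none, 37% contain one and 26% contain two or more. Two positives in three runs is therefore about what a very sensitive test should give, although those positives need not have come from single cells.

Could extra cells also flatter the result at 10 CFU/μL? Those aliquots contain about ten cells, give or take three, and ordinary counting and pipetting errors add perhaps a few tens of percent. That is far too little to move the endpoint by a tenfold step. Detection at this level is also plausible even though only part of the extract is tested, because each cell carries many copies of the ribosomal spacer.

With the no-template controls negative, she can conclude that the test consistently detected cultured C. auris at about 10 CFU/μL, or roughly ten cells per extraction, in her three runs, with intermittent detection at a nominal 1 CFU/μL.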